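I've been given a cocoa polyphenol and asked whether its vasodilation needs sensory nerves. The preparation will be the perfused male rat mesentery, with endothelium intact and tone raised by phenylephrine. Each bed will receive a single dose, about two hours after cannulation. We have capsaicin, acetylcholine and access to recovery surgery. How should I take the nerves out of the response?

Most people would worry about responses fading on repeated dosing, but each bed sees the compound only once.

What concerns me is defining a contribution by whatever disappears after a drug. If the drug also alters something else that drives the measurement, both changes land in one number. Autophagy assays have this weakness: long exposure to a lysosome blocker can shift reporter counts even in cells incapable of autophagy, possibly through unrelated disturbances.

With capsaicin, my additional casualty would be endothelial nitric oxide (NO). A polyphenol acting entirely through NO could lose nearly all its effect, and I would report a neural mechanism.

In this bed, capsaicin discharges CGRP from the nerves, and stimulated NO is almost gone an hour later. Prostanoids make up the shortfall, so ordinary acetylcholine relaxation would wrongly reassure me.

I'll denervate the superior mesenteric artery with topical 10% phenol and test at seven days against shams. Afterwards, I'll verify that capsaicin dilation is lost and CGRP dilation remains. Because phenol also damages sympathetic nerves, I'll corroborate with 300 nM CGRP(8–37) in unoperated beds. If I add acute desensitization, it gets its own NO test: 100 nM acetylcholine in companion beds under 10 µM indomethacin and 70 mM KCl, timed to match the polyphenol dose.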